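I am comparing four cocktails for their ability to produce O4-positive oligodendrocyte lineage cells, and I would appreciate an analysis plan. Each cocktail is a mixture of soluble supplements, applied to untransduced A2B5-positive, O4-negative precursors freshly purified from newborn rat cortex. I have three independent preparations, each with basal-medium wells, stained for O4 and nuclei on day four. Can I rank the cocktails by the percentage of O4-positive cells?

Yes, you can. O4 becomes misleading when Sox10 is forced into adipose stromal cells, where it induces the antigen and proliferation without full conversion. Those screens need myelin-associated glycoprotein plus morphology, scored no sooner than three to four weeks. Your cells are native cortical precursors with no transgene. For them, gaining O4 is a normal step along the lineage, and it occurs within days.

Go ahead with the standard analysis:

1. Set one O4 threshold using a negative staining control, and apply it to all conditions.
2. Sample fields by the same pattern in every well, with the treatment labels hidden.
3. Calculate 100 × O4-positive cells / intact nuclei.
4. Average replicate wells within each preparation, then compare each cocktail with that preparation's basal medium. Treat the three preparations as your biological replicates.
5. Report total cell numbers beside the percentages, so that differences in survival or division are visible.

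Your day-four plates answer the question you asked. If you later want to compare maturation, add an MBP stain.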